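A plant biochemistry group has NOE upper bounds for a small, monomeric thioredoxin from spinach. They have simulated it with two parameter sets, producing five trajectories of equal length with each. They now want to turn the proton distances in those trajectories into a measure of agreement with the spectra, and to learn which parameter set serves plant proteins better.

An NOE peak sums signals from many molecules, weighting short distances heavily. Each trajectory contributes its mean r^−p, with p = 3 up to about the tumbling time and 6 far beyond. Signals add, so average those five contributions first, then raise to −1/p to obtain R. Only then average max(0, R − bound) across restraints. Scoring earlier penalizes conformations that other runs compensate for.

Bounds also depend on assignments, so verify the largest violations. Finally, all five trajectories share thioredoxin's peculiarities. Ranking therefore requires dozens of proteins, multiple metrics and a mixed-effects model with random protein effects.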